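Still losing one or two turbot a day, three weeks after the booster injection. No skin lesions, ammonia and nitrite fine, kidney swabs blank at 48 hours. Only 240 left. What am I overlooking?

My first suspect is a slow infection introduced or activated at boosting, since 48 hours is too early to call cultures negative.

1. Atypical Aeromonas salmonicida is easily missed. Culture kidney, spleen and injection site from moribund fish on blood and marine agar at 18 to 20°C for at least seven days, then treat by sensitivity.
2. Injection injury or peritonitis shows as gut punctures, fluid or adhesions. If found, review needle length, placement and dose.
3. Scuticociliates can kill without ulcers. Check fresh brain, gill and ascites mounts, and isolate affected tanks.

Open three to five moribund fish today with your vet, and culture leftover vaccine. If nothing shows, send fixed and fresh tissues for histology, acid-fast staining and virology. Meanwhile, minimise handling and check oxygen after feeding.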